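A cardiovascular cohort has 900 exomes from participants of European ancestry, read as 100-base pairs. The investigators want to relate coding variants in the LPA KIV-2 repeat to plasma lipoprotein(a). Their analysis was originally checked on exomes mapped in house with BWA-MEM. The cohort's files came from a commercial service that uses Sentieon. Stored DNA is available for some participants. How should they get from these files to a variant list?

A KIV-2 unit spans about 5.5 kb, so short reads cannot be assigned to individual copies. Pooling them on one unit makes a variant in one of 40 copies appear in about 2.5% of reads.

Now suppose that 2% of the pool comes from a neighboring kringle that differs at one base. The resulting signal is almost the same. Conversely, variant reads placed on that neighbor never enter the pool. The calls therefore depend on the first genome alignment, and realignment cannot reverse its choices. Although Sentieon reimplements BWA-MEM, a changed upstream pipeline can cost roughly twenty points of F1. The evidence is thin and does not separate software from settings or reference, so treat any change as unvalidated. The steps follow from this.

1. Fix the pool first. Obtain raw reads, or group each entire BAM by read name and convert it to paired FASTQ. Remap everything to the whole genome with the validated BWA version, options and reference. Skip this only if a subset processed both ways gives matching calls.

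2. Limit foreign reads by extracting within strict KIV-2 boundaries. Keep multimappers, since true repeat reads fit several copies.

3. Account for the reference's KIV-2B unit, which attracts foreign reads in noncarriers. Count LPA reads containing a short motif spanning the T allele at KIV-3 exon 1 position 86. Above the mean plus two standard deviations of comparably sequenced known noncarriers, extract the whole repeat. Otherwise, omit the first-exon region of the third copy in transcription direction. This marker is imperfect and established only in Europeans.

4. Realign to one unit and call down to about 1%. The carrying copy remains unknown.

5. Compare a subset with repeat-specific amplicons, by provider and subtype, using F1 = 2TP/(2TP + FP + FN). KIV-2B variants at exon 1 positions 14, 41 and 86 should have similar fractions. Finding them in nearly everyone suggests misassigned reads.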